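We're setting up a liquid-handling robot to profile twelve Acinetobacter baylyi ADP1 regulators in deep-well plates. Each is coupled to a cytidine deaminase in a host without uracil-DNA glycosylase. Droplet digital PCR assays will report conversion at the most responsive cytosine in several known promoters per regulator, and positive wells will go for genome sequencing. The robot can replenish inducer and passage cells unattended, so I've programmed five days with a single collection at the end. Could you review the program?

The most valuable change is to add early collections. By day five, a working fusion could look negative. Population editing can reach its maximum in roughly a day and then recede at every promoter, however faithfully inducer is replaced. The suspected cause is competition from cells with fewer harmful mutations, which would operate in wells just as in flasks. Droplet counting cannot restore lineages that have been outgrown.

Have the robot induce at a density equivalent to OD600 1.0 and perform fivefold transfers every 12 hours. That allows about 2.3 doublings per cycle, which limits competition without eliminating it. Pellet and freeze the leftover culture at every transfer.

Assay strong and weak targets from 12, 24, 36 and 48 hours, going later if values are still climbing. Choose each regulator's best harvest separately, since the one-day guideline rests on limited evidence and may not hold in your plates. Sequence three independent wells from that harvest with parent, empty-vector and deaminase-only controls.

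If only one collection is possible, move it to hour 24.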